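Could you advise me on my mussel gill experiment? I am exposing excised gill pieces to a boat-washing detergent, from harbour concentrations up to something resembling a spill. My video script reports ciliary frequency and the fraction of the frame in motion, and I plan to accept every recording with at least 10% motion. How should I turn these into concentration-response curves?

First find out which pieces are alive. Motion and frequency come from the same flickering pixels, so mostly dead gill could pass your filter and make a spill look mild. After filming, run resazurin on each piece against size-matched controls from the same mussel. Where viability is below half of control and histology or enzyme leakage confirms destruction, report cytotoxicity and omit the piece from both curves. Keep low motion values from living pieces. That cutoff is an unvalidated suggestion from airway work, so check it against pilot gill sections before committing.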